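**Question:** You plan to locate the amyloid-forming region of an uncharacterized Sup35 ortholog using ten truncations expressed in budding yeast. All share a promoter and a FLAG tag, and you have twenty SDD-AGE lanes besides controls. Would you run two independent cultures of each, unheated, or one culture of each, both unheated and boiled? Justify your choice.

**Model answer:** The first design gives unknown samples only one way to qualify, the way that typical positives do. Such tests miss atypical positives systematically, so replication repeats the error. In water testing, some Legionella pneumophila isolates inexplicably grow without the cysteine that the species supposedly requires, and replating them just rejects them again.

Here the requirement is that polymers migrate without heating. A truncation whose amyloid cannot do so would seem inactive, and the deleted region would wrongly be declared essential.

This is possible, although documented for only one ortholog: its prion domain alone gives a smear only after boiling, whereas a longer construct enters unheated. Such amyloid also dissolves incompletely when boiled.

I would therefore choose the second design and replicate later. I would split each lysate in 1% SDS and 50 mM DTT, boiling half for seven minutes and leaving half at room temperature to preserve heat-sensitive polymers. A smear in either lane is evidence of amyloid, with no need for collapse to monomer.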